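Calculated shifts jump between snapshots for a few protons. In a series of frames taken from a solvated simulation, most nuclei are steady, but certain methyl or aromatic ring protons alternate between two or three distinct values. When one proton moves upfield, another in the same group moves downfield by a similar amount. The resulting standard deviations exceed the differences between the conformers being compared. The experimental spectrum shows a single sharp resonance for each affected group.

This is almost certainly exchange of equivalent protons by methyl rotation or ring flipping. Each snapshot freezes a labelled proton in one of three methyl positions or on one side of a ring, whereas the experiment sees their fast average. The compensating jumps are simply atoms trading places.

To confirm it, plot each group's mean shift against frame number. The jumps should vanish. You can then fix the analysis without new calculations:

- Average the three protons of each methyl within every frame.
- Do the same for symmetry-related ring protons and carbons, keeping ortho and meta pairs separate.
- Keep diastereotopic methylene protons and methyl groups distinct, since rotation does not make them equivalent.
- Recalculate the statistics from these averages, counting each group once in the comparison with experiment.

Compare conformers using the standard error of the mean, with block averaging if frames are correlated. The standard deviation describes instantaneous fluctuations and will not shrink with more sampling.

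If a group mean still jumps, check that atom ordering is consistent between files, then plot the shift against nearby torsions and distances to aromatic rings. A correlation suggests real substates that need population weighting. If the conformer differences remain below about twice their standard error, add independent frames or rely on more discriminating nuclei.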